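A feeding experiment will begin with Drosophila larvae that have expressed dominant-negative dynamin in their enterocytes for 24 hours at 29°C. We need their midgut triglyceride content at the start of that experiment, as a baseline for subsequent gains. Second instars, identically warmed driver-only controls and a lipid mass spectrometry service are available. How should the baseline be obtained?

Temperature effects might seem a concern, but both genotypes receive the same warming. The job also resembles a familiar trap, in which a single late reading misses a response that has come and gone. Under dynamin inhibition, droplets accumulate within three to six hours and are strongly reduced by 24, possibly because uptake also fails. A study of impaired export should therefore harvest at about six hours.

That trap requires the late value to stand in for the earlier effect. Here the quantity wanted is what the gut holds at 24 hours, and any lipid already lost is properly absent from the baseline.

Sample in the ordinary way. Dissect siblings from both genotypes at 24 hours, as feeding begins, scale the internal standard using spare guts, and normalise triglyceride to polar lipid. No earlier harvest is needed.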